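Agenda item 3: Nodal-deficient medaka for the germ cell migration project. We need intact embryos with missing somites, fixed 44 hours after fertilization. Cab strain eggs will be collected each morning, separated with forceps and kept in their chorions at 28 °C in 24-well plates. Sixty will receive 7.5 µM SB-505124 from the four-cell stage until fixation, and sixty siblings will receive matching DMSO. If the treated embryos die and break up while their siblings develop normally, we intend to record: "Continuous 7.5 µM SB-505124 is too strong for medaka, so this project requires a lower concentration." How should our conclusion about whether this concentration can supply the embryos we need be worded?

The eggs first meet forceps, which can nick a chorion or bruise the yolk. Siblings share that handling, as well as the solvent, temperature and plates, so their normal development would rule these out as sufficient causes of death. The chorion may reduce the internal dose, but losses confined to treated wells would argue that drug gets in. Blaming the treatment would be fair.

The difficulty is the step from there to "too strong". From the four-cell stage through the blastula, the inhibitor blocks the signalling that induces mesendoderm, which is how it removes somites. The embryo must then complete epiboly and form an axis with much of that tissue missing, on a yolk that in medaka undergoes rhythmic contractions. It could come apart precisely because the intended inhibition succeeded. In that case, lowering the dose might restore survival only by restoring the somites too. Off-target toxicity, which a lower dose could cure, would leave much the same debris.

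None of this establishes that either kind of damage would occur with a different starting time. Does the drug need to be there at four cells? Mesendoderm induction falls mainly around the blastula and early gastrula stages, so the hours of cleavage add exposure with little obvious benefit. A later start could keep the block while sparing the youngest embryos.

Whether that saves them cannot be worked out from the pathway. It has only been observed experimentally that medaka exposed before the blastula stage tend to fall apart, while blastulae placed in 7.5 µM and kept there generally hold together and lose somites. Neither Nodal loss nor this concentration need therefore destroy them. The early sensitivity is unexplained and the evidence for it is limited, but splitting one clutch between the two starting times would reveal it.

Record: "The losses most likely reflect dosing before the blastula stage and do not exclude 7.5 µM, which should give intact, somite-deficient embryos when started later." Treat continuously from early blastula to 44 hours, confirming the stage under the microscope before dosing.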